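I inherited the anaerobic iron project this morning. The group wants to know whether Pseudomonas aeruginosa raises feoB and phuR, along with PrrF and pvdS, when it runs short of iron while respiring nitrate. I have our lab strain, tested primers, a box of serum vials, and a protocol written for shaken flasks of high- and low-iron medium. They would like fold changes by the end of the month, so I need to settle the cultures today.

My default would be to leave out the iron, but on nitrate that gives nearly arrested cells with hardly any PrrF or pvdS induction. I could see poor growth, measure low cellular iron, and still have no response to study. Perhaps nitrate respiration demands so much iron that the cells cannot react, though that is unproven.

I need cells that keep growing while iron is hard to obtain. Calprotectin binds Fe(II) and should provide that, raising both markers by tens of times or more. I'll put 10 mM nitrate, 5 µM Fe(II), trace metals, and the 1 mM calcium it needs in both arms. One gets 10 µM protein, and the other gets equal buffer. I'll seed purged vials at OD600 0.05 from a metal-replete culture and collect after 8 hours at 37°C.

Labs disagree on how well this works, so I'll verify that colony counts and PrrF rise together before trusting any fold change. I'll also order znuA and mntH2 primers, since I mustn't credit iron with zinc or manganese effects.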